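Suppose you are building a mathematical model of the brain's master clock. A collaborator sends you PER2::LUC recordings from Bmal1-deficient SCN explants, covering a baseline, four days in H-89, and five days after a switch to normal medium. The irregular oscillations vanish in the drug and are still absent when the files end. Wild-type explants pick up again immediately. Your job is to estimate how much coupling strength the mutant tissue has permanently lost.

Before you fit anything, ask for another medium change. These mutants typically remain silent after one washout of prolonged H-89 and start up after a second, whatever the wild types do. Fit these files, and your model may turn a recoverable silence into permanent damage. Have your collaborator move all explants into fresh drug-free medium again and record a week or longer. Then subtract drift and check for recurring peaks against each explant's own baseline intervals. This behavior is only sparsely documented, so compare both recovery windows before assigning any permanent loss.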